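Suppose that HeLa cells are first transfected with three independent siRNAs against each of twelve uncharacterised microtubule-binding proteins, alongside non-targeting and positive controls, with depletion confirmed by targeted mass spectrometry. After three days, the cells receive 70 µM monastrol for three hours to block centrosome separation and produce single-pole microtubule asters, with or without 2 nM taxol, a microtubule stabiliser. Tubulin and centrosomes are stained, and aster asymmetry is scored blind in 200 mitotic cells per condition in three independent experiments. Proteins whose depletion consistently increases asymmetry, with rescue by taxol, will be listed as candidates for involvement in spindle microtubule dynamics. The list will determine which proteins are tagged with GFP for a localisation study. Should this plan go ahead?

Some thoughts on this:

Off-target silencing could produce asymmetric asters unrelated to the intended protein. Three independent siRNAs are unlikely to share the same unintended targets, however, so a consistent phenotype, together with depletion confirmed by mass spectrometry, makes that explanation weak. The non-targeting control accounts for transfection stress, and the positive control shows whether the assay can detect a change.

Monastrol inhibits the motor Eg5 without acting directly on tubulin, so the resulting asters still depend on microtubule growth and shrinkage. With mitosis normally lasting about an hour, a three-hour treatment should collect enough arrested cells to score while limiting the damage of prolonged arrest. Centrosome staining identifies the aster centre and distinguishes cells whose poles had already separated.

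Taxol might change aster shape by itself and so mimic rescue. At 2 nM it mainly damps microtubule dynamics, well below the doses that cause extensive bundling, and non-targeting cells with and without the drug reveal its baseline effect. Rescue would not prove that a protein regulates microtubules directly, since stabilisation could compensate for an indirect defect. The claim is only candidacy for involvement, though, and that is a reasonable reading of such a result.

Chance hits among twelve proteins are another consideration. With 200 cells, the sampling error on a proportion is at most about 3.5 percentage points, so substantial shifts should stand out, and three independent experiments expose variation between days. Requiring consistency and rescue makes a random hit unlikely, while blind scoring limits observer bias. An occasional wrong inclusion would cost only a GFP construct and some imaging, and omission from the list would not be a claim that a protein has no role.

The plan should go ahead as described. There is good reason to be confident that its controls are sufficient for the modest decision it supports, which is choosing the proteins to tag for a localisation study.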